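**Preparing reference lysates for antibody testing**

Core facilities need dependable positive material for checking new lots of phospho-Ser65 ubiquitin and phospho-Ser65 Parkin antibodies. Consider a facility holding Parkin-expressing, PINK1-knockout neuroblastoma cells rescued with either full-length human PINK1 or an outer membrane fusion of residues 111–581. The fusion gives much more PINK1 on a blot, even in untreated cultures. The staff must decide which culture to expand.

Expand the full-length line and depolarize it before harvest. The amount of mitochondrial PINK1 is a poor guide to its output. A directly anchored fusion may yield neither phosphorylated product at detectable levels, with or without depolarization, although such fusions reportedly recruit Parkin. Its lysate could make a good antibody look defective.

Two features are more informative. One is delivery through the TOM import complex, which direct anchoring bypasses. The other is an intact predicted helix at residues 111–135, which packs against the C-terminal extension. Full-length PINK1 has both, as does residues 111–581 fused to an HSP60, OTC or F1-ATPase beta presequence.

To qualify a batch, treat cultures for three hours with vehicle or 10 µM CCCP, including kinase-inactive D384A as a negative control. Confirm OPA1 cleavage, then probe total PINK1 and both phosphorylated products with trusted antibody lots. Bank only material with clear, kinase-dependent phosphorylation.

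The anchoring observation rests on one anchor in one cell background, and findings elsewhere are mixed. Check the local fusion alongside the batch, remembering that a blank lane cannot exclude weak activity.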